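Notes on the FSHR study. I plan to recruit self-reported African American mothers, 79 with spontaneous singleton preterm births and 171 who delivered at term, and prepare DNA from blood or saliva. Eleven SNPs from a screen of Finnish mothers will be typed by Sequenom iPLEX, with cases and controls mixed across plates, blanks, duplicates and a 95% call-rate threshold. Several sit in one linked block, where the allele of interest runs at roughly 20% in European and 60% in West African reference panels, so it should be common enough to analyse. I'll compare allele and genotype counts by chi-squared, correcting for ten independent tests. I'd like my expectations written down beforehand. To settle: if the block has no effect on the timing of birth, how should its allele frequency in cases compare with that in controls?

The first thing I'd size up is ancestry, because self-reported African American mothers vary in admixture and this allele tracks it. At roughly 80% West African ancestry, its expected frequency is about 52%, and each extra percentage point of African ancestry adds 0.4 points. Cases could plausibly average a few points more African ancestry than controls, which would raise their allele frequency by one or two points.

Compare that with sampling noise. With 158 case and 342 control chromosomes, the standard error of the difference is about 4.8 points, and your corrected threshold of 0.005 requires a gap of about 13.5. Ancestry would have to differ by 12 points to shift the result by one standard error, and by about 34 to produce that gap alone. Neither is likely if both groups come from the same clinical population.

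The other candidate is the DNA source. Saliva contributes bacterial DNA, which inflates the apparent human input, while heparin or carried-over preservative can inhibit PCR, and residual salts can form adducts in the mass spectra. These mostly cause failed calls or occasional lost heterozygotes. Mixing plates would not remove an imbalance in sample type, but your call-rate threshold limits the damage: even losing 5% of cases, all of one homozygous genotype, would shift their frequency by less than three points. Duplicates and cluster plots should expose substantial miscalling.

I would write down that, if the block has no effect, its allele frequency should be about the same in cases and controls, near 50 to 55% in each. Chance differences of around five points in either direction will be ordinary, and about 95% will fall within ten. The linked SNPs will tend to move together, and none is expected to survive correction.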